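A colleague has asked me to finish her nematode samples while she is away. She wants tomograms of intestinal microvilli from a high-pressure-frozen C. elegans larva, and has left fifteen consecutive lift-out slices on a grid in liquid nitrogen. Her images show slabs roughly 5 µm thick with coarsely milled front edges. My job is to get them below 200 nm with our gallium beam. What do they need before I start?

Those fronts need an unbroken protective layer, or the beam will cut unevenly and leave curtains across the microvilli. Platinum won't cover a rough face evenly, so my instinct is to polish softly and then coat. But that sends the beam through a naked top, whose texture likely ends up as furrows in the face. Turning down the current won't be enough. The top needs its own coat first.

After checking the attachments, I'll set the grid square to the injector and deposit organometallic platinum for about 20 seconds. I'll then set it square to the ion beam and clean each front through that cap at 30 kV and 1 nA, with the depth set near 4 µm. Back at about 10°, the fronts get another 60 seconds or so. Only then will I thin, stepping down to 50 pA.

The evidence comes from plant tissue, and labs disagree about the benefit. I'll start on her least valuable slice, checking that the cap survives, the face is smooth and some front coating remains after thinning.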